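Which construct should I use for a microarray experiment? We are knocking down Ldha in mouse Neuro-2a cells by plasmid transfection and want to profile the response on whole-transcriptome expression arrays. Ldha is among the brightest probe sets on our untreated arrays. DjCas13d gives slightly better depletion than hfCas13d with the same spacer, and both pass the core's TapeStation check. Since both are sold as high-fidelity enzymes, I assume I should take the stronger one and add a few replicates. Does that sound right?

Use hfCas13d, with targeting and non-targeting guides, and accept the slightly weaker depletion. Your bright signal suggests that Ldha is abundant. Confirm that in RNA-seq data for your cells, treating the top 5% of transcripts as risky.

Binding its target switches Cas13d into cutting other RNAs, so plentiful targets switch on more enzyme. DjCas13d can then move hundreds of genes in both directions, whereas hfCas13d usually moves far fewer. This happens inside the cells, so arrays record it just as sequencing would. Your TapeStation can miss it because rRNA may stay intact. Non-targeting guides never activate the enzyme, and more replicates just measure the artifact more precisely.

Not every lab finds the same ranking, so test it before buying arrays. Co-transfect an untargeted fluorescent reporter, read it at 24 to 48 hours, and divide the targeting signal by the non-targeting signal for each enzyme. Values reproducibly below one suggest bystander cutting, although normal values do not exclude it. If depletion is inadequate, try other spacers first, and verify important hits with siRNA.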